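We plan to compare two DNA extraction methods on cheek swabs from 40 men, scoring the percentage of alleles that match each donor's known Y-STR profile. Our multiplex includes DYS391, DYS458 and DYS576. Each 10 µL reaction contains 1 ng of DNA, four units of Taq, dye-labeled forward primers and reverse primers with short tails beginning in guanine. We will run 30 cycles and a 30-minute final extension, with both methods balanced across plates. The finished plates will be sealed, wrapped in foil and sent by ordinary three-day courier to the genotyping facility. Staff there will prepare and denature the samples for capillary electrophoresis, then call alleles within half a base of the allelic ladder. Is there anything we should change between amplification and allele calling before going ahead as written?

Amplified DNA ordinarily survives three days in transit. Foil protects the dyes, good seals limit evaporation and contamination, and denaturation at the facility reverses reannealing. The less certain assumption is that the reaction ends when cycling does.

Taq survives 30 cycles and retains some activity at ambient temperature, and these wells will still contain magnesium and unused nucleotides. Four units in 10 µL is also several times the usual concentration. Further amplification requires strand separation, but modification of existing ends does not.

The familiar problem is incomplete addition of a nontemplated adenine, which leaves peaks one base short. The guanine-led tails and long final extension largely dispose of that by promoting addition to the labeled strand. However, with that first addition essentially complete, abundant enzyme and days of warmth could drive a much slower second one. The risk is a shoulder or split peak one base longer than the intended product.

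The ladder would not correct for this, since it will not have shared that incubation. A one-base shift exceeds the half-base window, so affected peaks could be called off-ladder or as extra alleles. Denaturing on arrival cannot remove an added nucleotide.

Balancing methods across plates spreads the exposure fairly, but does not restore lost calls. Match percentages could fall in both groups and obscure a real difference. A cleaner extract might even score worse if it leaves Taq more active.

The plan should therefore go ahead with one change: stop the reactions promptly after the final extension by adding EDTA in excess of the magnesium, about 5 mM final for a typical buffer, then seal and ship as intended. Because added salt can weaken electrokinetic injection, have the facility confirm peak heights on a few quenched samples first. How much extra addition would occur in untreated plates is uncertain and probably varies by locus, but quenched products are very likely to arrive at their correct lengths.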